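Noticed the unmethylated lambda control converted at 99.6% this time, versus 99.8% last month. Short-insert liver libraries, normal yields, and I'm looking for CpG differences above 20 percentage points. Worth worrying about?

No, 99.6% is good conversion, and a shift from 99.8% is ordinary variation between runs. Your background of falsely methylated calls has gone from about 0.2% to 0.4%, which moves a CpG estimate by at most about 0.2 percentage points. That is a hundredth of the smallest difference you're looking for.

Go ahead with the analysis, with no correction or repeat needed. Log the figure with the reagent lot, and look into it only if it keeps falling over several runs or drops below about 99%.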